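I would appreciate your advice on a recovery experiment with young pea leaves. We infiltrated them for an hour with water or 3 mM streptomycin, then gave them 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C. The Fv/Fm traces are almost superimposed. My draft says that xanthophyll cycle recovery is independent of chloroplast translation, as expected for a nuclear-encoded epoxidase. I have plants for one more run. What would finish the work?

Your sentence needs pigment data, and they may contradict it. Leaves treated with streptomycin can epoxidise zeaxanthin more slowly despite superimposed Fv/Fm traces. The action appears indirect, so the location of the gene does not rule it out.

Repeat both treatments with recovery at 10–20 µmol photons m⁻² s⁻¹. Harvest before the high light, as it ends, and repeatedly until four hours later. Read Fv/Fm after five dark minutes and freeze that very tissue for HPLC of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z).

Then compare the time courses of DEPS = 100 × (Z + 0.5A)/(V + A + Z). Look for a shared maximum followed by a lag in the treated leaves. The final difference may be only ten or so percentage points and has not been widely confirmed, so replicate enough to see it.

If the lag appears, write that streptomycin slowed epoxidation without detectable extra photoinhibition, and offer impaired photosystem II repair only as a possible cause. If it does not, verify uptake by showing that treated leaves fail to regain Fv/Fm after severe light stress.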